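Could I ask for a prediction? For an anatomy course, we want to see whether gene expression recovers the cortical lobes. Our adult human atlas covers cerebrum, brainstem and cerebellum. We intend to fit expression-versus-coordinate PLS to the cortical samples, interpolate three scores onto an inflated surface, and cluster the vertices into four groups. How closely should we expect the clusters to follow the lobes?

Probably less closely than your atlas allows. You are letting the area you want to display decide which observations train the model, and those are separate choices. A method that seeks covariance with position needs differences to work with. Confine it to similar material and it loses the large contrasts that may best reveal a trend running through the whole object.

Here the similar material is cortex, and the large contrasts lie between it and the other structures. Cortical gradients are probably portions of axes that cross the entire brain. Those fitted within cortex tend to match the lobes less well, so your students could blame biology for a mismatch that comes partly from sample selection. I can't give you an overlap figure: the evidence comes from a single atlas, and having more samples may account for some of the benefit.

Fit on the whole brain, even though you will draw only cortex. Remove donor effects with all structures together, since normalizing each separately would erase the contrasts. Predict standardized (|x|, y, z), choosing the component count by repeated tenfold cross-validation, and expect about three. Refit on every sample, and only then pick out the cortical scores to interpolate and cluster. Put your cortex-only version through identical clustering, and compare how well each agrees with the lobe labels.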